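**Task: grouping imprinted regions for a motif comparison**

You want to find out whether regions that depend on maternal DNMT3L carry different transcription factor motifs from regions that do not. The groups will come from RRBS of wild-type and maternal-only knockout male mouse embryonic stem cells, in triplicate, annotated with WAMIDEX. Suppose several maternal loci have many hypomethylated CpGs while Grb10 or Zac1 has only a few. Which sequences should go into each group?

**What goes wrong.** In these cells, WAMIDEX overlap misses about half to nearly all of the hits at Grb10 and Zac1, because they fall between or beyond the listed intervals. Grouping by those counts risks putting an affected locus in the unaffected set. Exporting the listed coordinates also omits affected sequence from the motif search.

**What to do.**

1. Return to the genome-wide CpG tests, before annotation. Start with a minimum of 20 reads in all samples, a change of at least 25 percentage points and q ≤ 0.01.
2. View both genotypes along each locus, including the gaps and flanks.
3. Join or lengthen intervals to contain adjoining hits that go from about 50% in wild type to very low methylation in the knockout. Record each edit. The other affected maternal regions are detectable with their original coordinates.
4. Recount the hits. Reserve the unaffected group for covered regions that retain methylation, and exclude loci with nothing covered.

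Export Grb10 and Zac1 using their revised coordinates, and run the motif comparison with both in the DNMT3L-dependent group.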